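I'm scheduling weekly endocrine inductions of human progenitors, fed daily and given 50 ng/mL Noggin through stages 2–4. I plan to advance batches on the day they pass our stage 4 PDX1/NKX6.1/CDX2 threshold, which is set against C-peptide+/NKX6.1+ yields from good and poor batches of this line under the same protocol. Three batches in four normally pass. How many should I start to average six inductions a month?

You are letting an early appearance forecast a later performance, which goes wrong when failures look like successes at that stage. Arabidopsis chromosomes can seem repaired in the first meiotic division, only to fragment in the second. In pancreatic cultures without BMP inhibition, double-positive cells can conceal intestinal CDX2 and induce poorly, and even low CDX2 can mislead after a protocol change.

But the trouble needs a marker whose link to the outcome is merely assumed. Your threshold is tied to final yield, across successes and failures, in the very line and protocol you will use. That is how such a threshold should be set.

Go ahead with your usual rule. Start eight batches a month, about two a week, and induce those that pass.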